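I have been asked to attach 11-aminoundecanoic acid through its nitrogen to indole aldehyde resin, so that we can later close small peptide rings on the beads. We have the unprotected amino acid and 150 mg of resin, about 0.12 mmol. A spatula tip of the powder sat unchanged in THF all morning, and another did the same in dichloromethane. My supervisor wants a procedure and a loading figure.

A loading figure counts the sites that formed an imine, were reduced and then accepted Fmoc. I therefore need dissolved amine and effective water removal. A 3:2 acetic acid/methanol mixture solves the first problem. Trimethyl orthoformate looks natural for the second, but even in this acid, plenty of 3 Å molecular sieves should give about triple the loading. Evidence for that ratio is thin, and parallel tubes would check it.

I will dissolve 20 equivalents of amino acid in 7.5 mL of glacial acetic acid, then add it to the resin and 5 g of sieve beads in 5 mL of anhydrous methanol. After shaking for 18 hours at 37 °C, I will decant the resin suspension off the sieves. It then gets 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol for 18 hours at room temperature, vented in the hood because of hydrogen and possible HCN.

After washing, Fmoc protection and drying, I will treat a weighed sample with piperidine. With a 1 cm cell, mmol/g equals A301 × mL × dilution / (7.8 × mg of resin).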